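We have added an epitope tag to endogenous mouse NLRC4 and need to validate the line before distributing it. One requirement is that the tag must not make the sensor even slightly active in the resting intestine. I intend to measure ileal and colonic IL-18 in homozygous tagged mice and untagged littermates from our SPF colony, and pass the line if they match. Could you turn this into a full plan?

A match in that colony would not clear the tag. The microbiota induce substantial intestinal IL-18 in tagged and untagged mice alike, so a slightly overactive sensor could pass unnoticed. You need a germ-free comparison too, where the control signal should be close to zero and tag-driven IL-18 can stand out.

1. Start with serum IL-18 from your present animals. A rise would be an early warning. If SPF tissues already show extra cleavage, the line fails and you can skip rederivation.
2. Otherwise, send heterozygous embryos for transfer into germ-free recipients. Budget several months, including breeding.
3. Mate the resulting heterozygotes to produce homozygous tagged and untagged littermates. Hold them in isolators until collection, and document sterility with cultures and 16S PCR.
4. Set up four groups of matching age and sex, with each genotype both germ-free and SPF. Use pilot variance to size them for the smallest increase you would reject. The SPF animals matter because some effects need microbial ligands.
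5. Take serum, then flush, weigh, and snap-freeze whole ileum and colon. Epithelial preparations may give you only precursor.
6. Assay everything together and express tissue IL-18 relative to weight or protein. Give each mouse its own blot lane, resolving the 24 kDa and 18 kDa forms.
7. In each segment, calculate tagged minus untagged for each housing condition. Subtract the SPF difference from the germ-free difference and test this interaction. A positive value supports masking.

Before interpreting the outcome, make sure untagged germ-free mice have far less IL-18 than untagged SPF mice. The approach has support from only one homozygous line, and masking remains the likely explanation rather than a proven one.

A stronger 18 kDa band in tagged mice indicates increased maturation, whereas a higher immunoassay value alone could reflect precursor. Pass the line on this criterion if the confidence intervals exclude your unacceptable increase under both conditions.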